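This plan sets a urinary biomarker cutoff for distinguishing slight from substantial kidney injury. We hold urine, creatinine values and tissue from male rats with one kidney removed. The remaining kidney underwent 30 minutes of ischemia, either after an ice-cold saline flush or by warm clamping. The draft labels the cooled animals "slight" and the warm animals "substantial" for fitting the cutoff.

We will replace those labels with blinded necrosis scores, supported by creatinine, before fitting anything. The draft may have them backward: half an hour of warm clamping is mild, whereas cold saline flushing can cause worse injury lasting through day 5. Cooling's benefit depends on the fluid, so future flushes intended to minimize injury will use preservation solution at 4 °C, since saline is similarly harmful at 4 and 15 °C. Because laboratories disagree on this effect, we will check our own groups' ranking on days 3 to 5.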